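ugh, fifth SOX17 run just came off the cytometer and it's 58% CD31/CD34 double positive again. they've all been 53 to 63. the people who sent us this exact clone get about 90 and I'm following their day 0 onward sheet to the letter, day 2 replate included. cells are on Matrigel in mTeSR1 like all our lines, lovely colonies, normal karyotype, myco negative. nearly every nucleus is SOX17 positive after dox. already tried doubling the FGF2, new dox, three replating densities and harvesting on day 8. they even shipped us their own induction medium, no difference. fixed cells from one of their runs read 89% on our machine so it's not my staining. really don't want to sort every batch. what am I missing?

Probably the mTeSR1 you grow them in before day 0. Their sheet starts there, and your lab's routine may not be theirs. Lovely colonies can still respond differently to SOX17.

1. Maintenance medium is my top bet, followed by matrix. Cells from mTeSR1 can stall around 60% even with extra FGF2, and growing them in albumin-free E8 first could close your gap. Why is unclear, and it may vary by line. Adapt yours to E8 for about three passages, and ask exactly what they grow the clone in and on. Change only the medium in one arm and copy their whole routine in another, keeping your usual culture as the control.

2. Handling before induction comes next. Your density tests covered the day 2 replate, so ask about starting confluence, clumps versus single cells, ROCK inhibitor and the last feed, and match those too.

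3. Your stock may have drifted. A normal karyotype can miss small changes such as 20q11.21 gain, so request a fresh vial and grow it their way from the thaw.

Induce all the arms together and harvest on the same day. If your adapted cells recover, it's the culture conditions, and you can bank them that way. If only their fresh vial works, replace your stock. If neither does, have them run your cells, and compare incubator oxygen and the replating surface.

I'd stop adjusting the induction medium for now. If you need cells meanwhile, CD34 magnetic beads are much less work than sorting.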